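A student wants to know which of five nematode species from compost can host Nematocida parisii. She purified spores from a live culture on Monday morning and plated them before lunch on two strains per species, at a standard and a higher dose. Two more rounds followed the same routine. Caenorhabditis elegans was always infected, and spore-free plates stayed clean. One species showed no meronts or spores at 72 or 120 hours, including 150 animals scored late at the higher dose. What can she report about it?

Start with how a zero arises. Each animal becomes detectably infected with probability p, which depends on the host, the dose and the condition of the spores. If animals are independent, the chance that all n score negative is (1 − p)^n.

The largest p compatible with that result at 95% confidence satisfies (1 − p)^n = 0.05. Taking logarithms gives n ln(1 − p) ≈ −3. For small p, ln(1 − p) ≈ −p, so the upper bound is about 3/n.

This bound describes only the inoculum used. Storage at −80°C may push p towards zero in a barely susceptible host while a permissive control still becomes infected. The evidence for that is thin, but it justifies repeating negatives from frozen stock with fresh spores.

Her spores, however, went from live culture to plate in one morning in every round. They were never stored, so the ordinary reading holds and no repeat is needed. She calculates 3/150 = 0.02 and reports no infection detected in these strains, with an upper bound of about 2% at the higher dose and 120 hours.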